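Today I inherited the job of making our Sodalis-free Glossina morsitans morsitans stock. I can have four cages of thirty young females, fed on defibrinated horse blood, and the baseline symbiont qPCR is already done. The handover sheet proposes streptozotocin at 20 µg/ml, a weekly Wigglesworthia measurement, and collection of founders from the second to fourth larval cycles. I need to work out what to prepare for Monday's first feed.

Those later founders would never arrive. Anywhere from 2.5 to 20 µg/ml, the drug shrivels the ovaries and females stop depositing after cycle one. My weekly Wigglesworthia readings would look healthy throughout, so they cannot vouch for fertility. I will prepare 0.5 µg/ml instead and give it at every feed from emergence, which should keep females breeding while producing offspring without Sodalis. I will also retain the first pupae and screen each cohort. As the dose has little validation across colonies, I will track larvae per surviving female against an untreated cage through at least cycle two.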